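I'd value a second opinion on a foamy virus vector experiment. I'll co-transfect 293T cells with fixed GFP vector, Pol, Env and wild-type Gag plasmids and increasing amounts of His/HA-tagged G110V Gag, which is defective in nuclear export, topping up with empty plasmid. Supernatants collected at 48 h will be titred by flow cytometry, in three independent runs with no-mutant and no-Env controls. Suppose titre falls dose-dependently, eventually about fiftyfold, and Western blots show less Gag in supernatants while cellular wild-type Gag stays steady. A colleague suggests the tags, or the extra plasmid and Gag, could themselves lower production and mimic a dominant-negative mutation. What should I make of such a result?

Let's imagine that we called this dominant negative and were wrong. What would our controls have missed? The no-Env sample validates the transduction readout and the no-mutant sample sets the baseline, but neither contains extra, tagged Gag.

We can start with load. Empty plasmid holds total DNA constant, although it doesn't match the burden of making protein. To lose fiftyfold through competition for expression, we would expect wild-type Gag to fall substantially too, and it stays steady. Foamy virus budding needs Env, so surplus Gag might compete for limited Env or Pol. But surplus functional Gag should still bud, leaving released Gag level or higher. We see less, which fits interference with assembly or release much better than simple excess.

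Next we consider the tags. Gag assembles from many copies, so a badly placed tag could impair mixed capsids, particularly near the N-terminal region that contacts Env. This is the alternative that our controls really cannot see. Still, these short tags would have to turn otherwise functional Gag into an inhibitor that removes 98% of the titre with wild-type protein present. A modest penalty is plausible, but one that large is much less likely than interference by a subunit already known to be defective.

So we should read the result as dominant-negative inhibition of particle production by G110V Gag, probably through association with wild-type Gag. Titrating identically tagged wild-type Gag at matched expression would settle your colleague's point, and we would expect a much smaller effect. To claim nuclear trapping as the mechanism, we would also need to see wild-type Gag relocate.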